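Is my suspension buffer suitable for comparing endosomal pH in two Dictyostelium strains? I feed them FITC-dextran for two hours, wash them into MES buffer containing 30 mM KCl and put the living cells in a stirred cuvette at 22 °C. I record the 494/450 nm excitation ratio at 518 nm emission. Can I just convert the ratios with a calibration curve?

Yes, keep your buffer and calibrate as usual.

Salt becomes a concern when these vesicles are isolated. Direct exposure to more than about 25 mM monovalent ions can make them aggregate and lose acidity, probably because cations exchange for protons while the pump is cold and lacks ATP. Later ATP may not rescue them, which is why isolation calls for low-salt HEPES/Tris with about 210 mM sucrose. Findings on that vary between labs, so check with a salt series at constant osmolarity if you ever fractionate.

You are measuring living cells at their growth temperature. Their endosomes remain surrounded by cytoplasm and supplied with ATP, so that isolation damage does not arise.

Wash away free dextran, subtract the signal from unlabelled cells at each excitation wavelength, and then calculate the ratio. Convert it using pH standards read with the same settings, ideally pH-clamped cells. Match loading time, cell density and the delay after washing between strains, because the dextran moves through compartments of differing pH. Then compare the strains across independent cultures.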